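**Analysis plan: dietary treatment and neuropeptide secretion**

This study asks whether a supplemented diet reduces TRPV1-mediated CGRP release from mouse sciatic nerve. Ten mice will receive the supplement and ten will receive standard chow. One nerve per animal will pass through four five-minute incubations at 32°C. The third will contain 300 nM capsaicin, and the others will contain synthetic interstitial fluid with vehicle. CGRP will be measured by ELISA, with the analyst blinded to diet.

Release assays can conceal channel impairment when the stimulus also causes secretion by another route. This happens with lidocaine at 30 mM, where wild-type output drops and channel-independent release, partly from internal calcium stores, masks differences that are plain at 10 mM. Our stimulus is submicromolar capsaicin, which acts selectively through TRPV1, and the nerves receive no lidocaine. The standard analysis therefore applies, with no change of stimulus or correction for channel-independent release.

Evoked release will be calculated for each animal as CGRP in the third fraction minus CGRP in the second. The diets will be compared with a two-sided Mann–Whitney test at a significance level of 0.05. We will show all individual values and report the estimated shift with its 95% confidence interval. Baseline and recovery fractions will be summarised separately.

Lower evoked release in supplemented mice will be interpreted as reduced TRPV1-mediated secretion, without specifying which step in secretion is affected. Similar release will be reported as no detectable effect, within the precision of that interval.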